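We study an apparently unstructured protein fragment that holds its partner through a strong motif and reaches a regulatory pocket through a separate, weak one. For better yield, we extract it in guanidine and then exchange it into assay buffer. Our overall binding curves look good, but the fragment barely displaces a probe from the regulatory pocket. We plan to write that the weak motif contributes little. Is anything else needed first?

That conclusion could attribute to the protein a defect introduced by its purification. A fragment without a predicted domain may rely on local structure to engage both motifs at once. Removing guanidine may leave that structure unrecovered while the strong motif keeps binding. Overall affinity can then slip only modestly while pocket competition weakens by an order of magnitude or more. Support for this is thin, so test it in your system.

Above all, prepare a small native batch. Lyse cold with lysozyme, and use no denaturant or heat through to storage. Make a weak-motif deletion and a mutant with the strong motif inactivated in the same way.

Measure overall affinity without washing, and repeat the probe displacement with both preparations side by side. Cooperating motifs should give a competition constant near the overall dissociation constant, and the deletion should weaken binding. Check intact masses to exclude a missing terminal motif. If only native material competes well, change your purification. If both compete poorly and the deletion changes little, your interpretation is much stronger.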